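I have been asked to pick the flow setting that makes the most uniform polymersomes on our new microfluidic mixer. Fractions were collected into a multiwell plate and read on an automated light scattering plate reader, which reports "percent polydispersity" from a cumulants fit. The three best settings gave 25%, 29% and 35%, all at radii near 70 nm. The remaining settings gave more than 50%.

What is this percentage, exactly? From a cumulants fit it is 100 × √PDI, so my finalists have polydispersity indices of about 0.06, 0.08 and 0.12. The plate reader is still doing dynamic light scattering. A little aggregate can raise the figure, and plenty of small micelles can leave it low. I can shortlist with it, but I cannot treat 25% as a real width or assume that it beats 35%.

I will put all three fractions on grids for transmission electron microscopy to see whether any setting makes spheres alongside vesicles. Then I need small-angle X-ray curves at about 1% w/w, extending below π/R, roughly 0.045 nm⁻¹ here. I will fit vesicles with one Gaussian for mid-membrane radius and another for thickness, accounting for smearing so that I do not blame the mixer for instrumental blur.

Among the fractions containing only vesicles, the lowest radius standard deviation relative to the mean wins. Today's update will list three candidate settings, with their order undecided.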